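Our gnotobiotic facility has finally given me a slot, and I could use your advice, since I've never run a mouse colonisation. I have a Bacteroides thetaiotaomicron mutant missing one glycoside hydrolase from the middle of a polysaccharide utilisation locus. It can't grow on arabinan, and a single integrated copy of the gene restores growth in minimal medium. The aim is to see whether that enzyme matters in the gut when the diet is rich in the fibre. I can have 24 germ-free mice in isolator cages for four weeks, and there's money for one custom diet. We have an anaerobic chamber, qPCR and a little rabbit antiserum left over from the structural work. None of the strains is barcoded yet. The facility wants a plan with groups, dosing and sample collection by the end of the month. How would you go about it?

I'd compete wild type, mutant and complemented strain in the same mice, with and without arabinan. Start barcoding now with pNBU2 qPCR tags. Your complementing construct may already occupy an attachment site, so put that strain's tag on the same vector. Check that the tags are neutral in culture.

Buy a stock fibre-free purified diet and make your custom diet a match with 5 to 10% sugar beet arabinan, both irradiated. Give eight mice per diet the three-strain mixture. Monocolonise the remaining eight on arabinan, four with wild type and four with mutant, since cross-feeding can hide a defect in competition. Use at least two cages per group, balance the sexes and keep different inocula isolated.

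Start diets a week ahead, then gavage about 10^8 CFU in 200 µl, saving some inoculum to measure input ratios. Freeze pellets before gavage and on days 1, 3, 7, 10, 14 and 21, plating fresh ones weekly. Finally, collect caecal contents for counts, residual arabinan and RNA to confirm locus induction. Save the antiserum for a caecal blot.

Analyse log ratios relative to input, allowing for mouse and cage. You want an arabinan-dependent mutant decline that complementation corrects. Before ordering the diet, check that the mutant fails to grow on that batch of arabinan, as free arabinose could blunt the result.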